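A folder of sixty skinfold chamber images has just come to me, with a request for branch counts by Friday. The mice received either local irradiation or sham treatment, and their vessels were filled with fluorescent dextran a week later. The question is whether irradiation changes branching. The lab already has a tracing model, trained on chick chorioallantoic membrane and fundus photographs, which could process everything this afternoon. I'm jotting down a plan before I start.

My instinct is to worry about faint capillaries, but the thickest vessels need attention first. This model may render one broad lumen as a lattice and count a single fork several times. Short false links contribute many junctions and hardly any length, so counts can run to about ten times a person's while the length agrees and the picture looks convincing. If irradiation changes vessel width, I could mistake that for altered branching.

1. I'll write down which vessels qualify, including whether capillaries do, and hold both methods to that definition.
2. I'll choose pilot images covering both treatments and the range of widths, selecting the widest vessels and a fine-vessel region. I'll be the only rater and mark junctions before opening any overlay.
3. I'll follow each wide vessel at high magnification. It should have one centerline, with junctions only where branches really leave. Loops, parallel tracks and cross-links inside it are false.
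4. I'll confirm that every true fork has just one marker.
5. I'll search for traced artifacts, and then for missed branches.
6. I'll keep separate tallies of internal false junctions, duplicates, artifacts and misses.
7. For identical regions, I'll calculate automated/manual and plot manual minus automated against the mean of the two, once for branches and once for length. If this Bland-Altman plot slopes downward, the excess grows with the count, and subtracting a constant won't help.

A stable ratio across treatments may support a relative comparison. If false junctions are common or unequal, I can retrain, use length after validating it, or trace manually. At twelve minutes each, sixty images would take about twelve hours, which fits before Friday. Merging markers or filtering junctions inside wide vessels is untested and would need checking on fresh images.

I won't treat tenfold as a correction factor. The evidence is slim, and different handling of capillaries may explain some of that gap.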